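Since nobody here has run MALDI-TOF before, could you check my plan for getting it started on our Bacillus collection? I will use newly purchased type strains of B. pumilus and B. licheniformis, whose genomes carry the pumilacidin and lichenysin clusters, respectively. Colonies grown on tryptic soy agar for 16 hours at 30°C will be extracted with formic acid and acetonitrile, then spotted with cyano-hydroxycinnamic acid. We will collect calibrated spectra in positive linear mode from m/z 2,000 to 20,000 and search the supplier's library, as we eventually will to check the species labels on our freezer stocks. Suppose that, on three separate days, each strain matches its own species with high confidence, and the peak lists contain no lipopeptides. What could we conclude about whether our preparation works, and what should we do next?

The missing lipopeptides might look like a failed extraction, but pumilacidins and lichenysins appear at roughly m/z 1,000 to 1,150, below the start of your window. You would miss them whether they were abundant or absent, so their absence says nothing about your preparation or the expression of those clusters. Library identification relies mainly on ribosomal and other small, abundant proteins, which your range covers.

Could the matches be right for the wrong reason? Agar or matrix background would not give two different, correct species names, and swapped samples would give the wrong ones. A lucky spot would not recur on three days. Spores can distort Bacillus spectra, but 16-hour cultures limit that problem, and confident matches would show that it had not prevented identification.

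The remaining question is how far the success extends. Type strains are an easy test because they may be the very strains behind the library entries. That makes them good controls for preparation, but does not show that the library can exclude close relatives. A stock of B. safensis or B. altitudinis might also be called B. pumilus, and B. paralicheniformis might be called B. licheniformis, particularly if those relatives are poorly represented. A wrong freezer label could therefore appear confirmed despite an excellent spectrum.

I would conclude, with high confidence, that your preparation and acquisition work for identifying these two strains, and I would move on to the freezer stocks with the protocol unchanged. I expect most to give usable spectra and fall into the correct species group, though I am less sure of exact species calls. Where the distinction between close relatives matters, confirm it by sequencing gyrB before accepting or changing a label.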